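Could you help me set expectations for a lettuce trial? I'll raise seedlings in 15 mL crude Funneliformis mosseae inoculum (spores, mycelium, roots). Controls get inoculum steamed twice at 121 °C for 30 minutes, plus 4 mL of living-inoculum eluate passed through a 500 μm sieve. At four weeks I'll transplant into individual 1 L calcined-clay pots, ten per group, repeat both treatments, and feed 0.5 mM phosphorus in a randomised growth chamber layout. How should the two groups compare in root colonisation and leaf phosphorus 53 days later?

The comparison depends on the controls remaining free of live mycorrhizal fungus. Survival in the steamed inoculum is very unlikely, since two 30-minute treatments at 121 °C are ample to kill spores and hyphae. Spread between individual pots is also a small risk, provided that they do not share drainage water, because this fungus does not readily disperse through the air.

The eluate is a much larger concern. Its purpose is to restore the accompanying bacteria while excluding the fungus, but Funneliformis mosseae spores are roughly 100–300 μm across. A 500 μm sieve will pass them, along with hyphal fragments and some fine root pieces. Spores settle quickly, so the dose will depend on handling, and 4 mL will probably carry far fewer propagules than 15 mL of crude inoculum. However, only a few are needed to establish colonisation. The controls are dosed twice, and the fungus has 81 days from the first application to spread through their roots. Feeding 0.5 mM phosphorus may moderate colonisation but is unlikely to prevent it.

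As written, both groups will probably be colonised. The controls may lag and finish with a lower percentage of root length colonised, but they will not provide a non-mycorrhizal baseline. Leaf phosphorus is likely to be similar or only modestly higher in the inoculated group, understating any true benefit. The remedy is to pass the eluate through a much finer final filter, about 10–20 μm or smaller, for both applications, and to stain roots from spare controls before transplanting. With that change, controls should show essentially no colonisation, while inoculated plants should be well colonised and will probably take up more phosphorus. Both leaf concentration and total content should be measured, since extra growth can dilute the gain.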